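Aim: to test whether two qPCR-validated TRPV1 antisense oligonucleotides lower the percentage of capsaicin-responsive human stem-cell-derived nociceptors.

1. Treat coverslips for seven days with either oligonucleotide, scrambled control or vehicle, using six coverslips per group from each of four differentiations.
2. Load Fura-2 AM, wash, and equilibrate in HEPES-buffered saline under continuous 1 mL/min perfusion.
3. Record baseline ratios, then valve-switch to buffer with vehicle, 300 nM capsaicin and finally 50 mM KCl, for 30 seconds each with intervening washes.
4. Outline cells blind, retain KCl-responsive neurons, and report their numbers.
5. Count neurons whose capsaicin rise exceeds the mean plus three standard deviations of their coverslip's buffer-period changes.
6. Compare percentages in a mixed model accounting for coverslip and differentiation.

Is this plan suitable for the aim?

Seven days of oligonucleotide exposure could do more than lower TRPV1, so I first consider toxicity and altered excitability. The scrambled control covers general effects of the chemistry, while agreement between two sequences would make a sequence-specific off-target effect unlikely. Selective death could change the percentage without silencing anything, but reporting the numbers of KCl-responsive neurons should expose substantial loss.

The perfusion itself could act as a stimulus, because nociceptors can respond to shear and pressure changes. Here the cells equilibrate under continuous flow, and the vehicle period includes a valve switch, so mechanical and solvent responses enter the background used for the threshold. A few spontaneously active cells could raise that threshold on some coverslips, but real capsaicin responses are usually far larger than such fluctuations. Capsaicin can also cling to tubing and leach out later. At 300 nM, with short pulses and continuous washing, I would expect little carryover, and appreciable contamination would show in the baseline or vehicle traces.

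Fura-2 buffers calcium, and its loading might vary with treatment, but the ratio largely corrects for dye amount and all groups are loaded alike. HEPES holds the pH steady, which matters because protons sensitise TRPV1. Neither gives me a reason to expect a false antisense effect.

The order of stimuli deserves a closer look. Strong capsaicin exposure can leave calcium elevated or suppress voltage-gated channels, so true responders might fail the KCl test and be discarded. However, 30 seconds at 300 nM is a moderate challenge, a wash follows, and 50 mM KCl is a powerful stimulus. Putting KCl last also prevents its depolarising and osmotic effects from altering the capsaicin response. Partial knockdown might shrink responses without abolishing them, but the stated aim concerns the percentage responding, and this dose is unlikely to be overwhelmingly saturating.

I am reasonably confident that these risks are small or already controlled, and that the design suits its aim. I would go ahead as planned.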